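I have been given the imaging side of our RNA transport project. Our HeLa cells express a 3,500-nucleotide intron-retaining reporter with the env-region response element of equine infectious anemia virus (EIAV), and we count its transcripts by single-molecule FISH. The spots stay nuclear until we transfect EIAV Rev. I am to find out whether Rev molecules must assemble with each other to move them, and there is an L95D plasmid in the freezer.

What would nuclear spots with L95D tell me? Very little, because that substitution spoils nuclear localization along with self-association. It would strand even an RNA that tolerates poor assembly, and counting single molecules cannot separate those causes.

I will fuse an SV40 nuclear localization signal (NLS) to its C-terminus, before the stop codon. Localization only partly recovers, so I should expect some loss on any transcript. I also want E109K, which localizes normally, although its residual self-association could hide a requirement.

First I will stain for Rev and run proximity ligation between differently tagged copies. Then I will titrate the mutants beside wild type and no Rev, recording nuclear, cytoplasmic and total spots per cell. Retained RNA may decay, so ratios alone could flatter a mutant.

I need a short Rev-dependent control that should still get out and a long one that should struggle. If both fail, I suspect a general defect. If my reporter suffers clearly more than the short control, that supports dependence. Since longer RNAs tend to need multimerization more, my conclusion will cover only this transcript.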